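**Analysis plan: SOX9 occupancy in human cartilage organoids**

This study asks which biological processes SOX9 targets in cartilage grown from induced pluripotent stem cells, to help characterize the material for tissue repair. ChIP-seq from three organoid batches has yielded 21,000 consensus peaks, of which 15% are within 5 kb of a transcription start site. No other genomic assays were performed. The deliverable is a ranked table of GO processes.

With 85% of peaks outside promoter windows, the treatment of distal sites will govern the result. Distance alone will miss targets lying beyond other genes, while requiring a documented link would remove many true cartilage enhancers that catalogs have yet to describe. We will therefore combine both rules and discard no peak for lack of a link.

**Assignment.** Promoter peaks will take the nearest gene. Enhancers will comprise DNase hypersensitive sites and CAGE-defined elements pooled over cell types, minus the 5 kb promoter windows. We will not extend them to 1 kb, a change that impairs enrichment considerably more often than it benefits it. Each enhancer will receive all targets found by direct ChIA-PET contact, CAGE expression correlation or DNase signal correlation. Enclosure within a CTCF loop will not count. Pooled contacts generally suffice, so no looping experiment is planned.

**Completion.** All remaining sequence, and every peak in it, will belong to the gene with the nearest start site. The benefit of the links depends on this step, so testing will begin only after all 21,000 peaks have a gene.

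**Testing.** Poly-Enrich will adjust for assigned sequence length, with significance set at FDR < 0.05.

**Validation.** For a panel of public transcription factor datasets, positives will be each factor's own GO biological process terms with 15–2,000 genes. We will sample an equal number of size-matched negatives, excluding close relatives, and average F1 = 2TP/(2TP + FP + FN) across ten samplings. Because scores rise with peak count, paired Wilcoxon tests will compare our map with a nearest-gene baseline on the same peak sets. Held-out factors will confirm the choice.

**Limits.** Annotations only approximate regulation, and this score favors coverage. With promoter peaks included, we expect a modest improvement. Individual links will remain provisional without stricter evidence from chondrocytes.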